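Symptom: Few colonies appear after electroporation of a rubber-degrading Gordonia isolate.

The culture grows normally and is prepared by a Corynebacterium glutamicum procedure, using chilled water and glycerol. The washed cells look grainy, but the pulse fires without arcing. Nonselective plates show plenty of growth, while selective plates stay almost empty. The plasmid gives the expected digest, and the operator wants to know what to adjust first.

Check wash temperature before changing the pulse. Graininess suggests clumps, which chilling can promote and which probably keep DNA from reaching many cells. A relative's procedure may therefore be unsuitable.

Divide one culture, washing half cold and half at room temperature. Match final densities, ice both equally, and pulse identically. Compare microscopic clumping and efficiency, calculated as colonies ÷ (µg DNA × fraction plated). Support for this remedy comes from a single Nocardia strain, so repeat with independent cultures and adopt the warmer washes if dispersion and yield improve.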